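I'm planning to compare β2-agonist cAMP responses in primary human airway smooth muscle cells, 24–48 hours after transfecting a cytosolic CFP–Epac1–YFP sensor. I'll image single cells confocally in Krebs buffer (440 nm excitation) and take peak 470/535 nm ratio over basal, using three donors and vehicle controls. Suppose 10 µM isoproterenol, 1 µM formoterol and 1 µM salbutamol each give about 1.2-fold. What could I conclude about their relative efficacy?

Between receptor activation and your final ratio, there are two places where a difference in efficacy could disappear. The first is cAMP production. These concentrations occupy much or nearly all of the receptor population, and with enough receptor reserve a partial agonist can match a full one. Reserve is fairly modest in airway smooth muscle, though, and salbutamol normally generates less cAMP than isoproterenol, so I doubt this alone would produce a three-way tie.

The second is detection. The cAMP that escapes phosphodiesterases and export is counted only if it finds an unoccupied sensor. Epac1 sensors are half-occupied at roughly a few to ten micromolar, depending on the construct, and strong stimulation can exceed that. With a half-saturation point of 2 µM, for example, 20 and 60 µM cAMP give 91% and 97% occupancy. That threefold difference becomes only about 0.01 in your ratio. A 20% change is also around the full range of many CFP–YFP Epac sensors, so identical peaks from agonists known to differ strongly suggest a ceiling.

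You could conclude that all three raise cAMP, but not that they are equally efficacious. Most likely the sensor has saturated, hiding salbutamol's lower efficacy. Add forskolin plus IBMX at the end of each recording: no further rise would mean the response had no headroom, which saturating 8-pCPT-2′-O-Me-cAMP-AM can confirm. Then rank the agonists using full concentration–response curves with a lower-affinity sensor or a lysate cAMP assay. Initial slopes may also help, provided agonist delivery is rapid.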